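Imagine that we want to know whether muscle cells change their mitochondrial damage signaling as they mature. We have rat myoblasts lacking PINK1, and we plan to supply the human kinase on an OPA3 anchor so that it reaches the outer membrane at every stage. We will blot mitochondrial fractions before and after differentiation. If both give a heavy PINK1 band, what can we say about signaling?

We can say only that the protein arrived. In cultured human HEK293 cells, OPA3-anchored PINK1 accumulates without detectably phosphorylating ubiquitin, even after depolarization. Labs' results differ, and rat muscle is an open question, so compare it with wild type in your myoblasts, with and without CCCP. Expect phospho-ubiquitin from depolarized wild type, and keep the anchor only if it also signals at matched abundance. Your default is HSP60 residues 1–27 joined to intact PINK1 residues 111–581, which activates in human cells. Give 10 µM CCCP for three hours, and compare the stages by phospho-Ser65 ubiquitin.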